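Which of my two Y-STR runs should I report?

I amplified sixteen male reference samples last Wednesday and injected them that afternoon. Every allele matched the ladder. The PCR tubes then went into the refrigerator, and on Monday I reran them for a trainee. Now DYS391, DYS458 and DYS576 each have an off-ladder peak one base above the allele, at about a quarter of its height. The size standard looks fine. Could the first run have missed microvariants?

Report Wednesday's run. The likely explanation is that leftover Taq put a second untemplated base on your already A-tailed fragments. Refrigeration only slows this, and a peak of that height after five days is typical of a susceptible assay. Given long enough, the longer peak can take over completely and pass for a microvariant.

Do not lengthen the final extension or add polymerase. Those remedies are for peaks one base short, and they make yours worse. Reheating in formamide cannot take the base off either.

To confirm the cause, reamplify a few samples and inject some product at once. Split the rest, leaving half untreated and immediately bringing half to about 3 mM EDTA. Refrigerate both for five days and rerun them. At each locus, divide the longer peak's height by the sum of both heights. Your present ratio of one quarter corresponds to 20% conversion. A rise confined to the untreated half points to enzyme activity, although the mechanism is inferred and has not been confirmed by sequencing.

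From now on, stop every reaction directly after cycling with EDTA, three volumes of formamide, or freezing at −20°C.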